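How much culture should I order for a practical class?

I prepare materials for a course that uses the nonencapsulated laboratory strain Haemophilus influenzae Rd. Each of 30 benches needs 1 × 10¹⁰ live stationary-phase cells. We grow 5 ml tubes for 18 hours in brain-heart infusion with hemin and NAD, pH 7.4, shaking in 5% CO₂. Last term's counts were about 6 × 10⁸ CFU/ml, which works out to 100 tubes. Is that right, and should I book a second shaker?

An 18-hour count records the cells that have grown, acidified their broth and then survived in it until morning. Your arithmetic is right, but the yield behind it depends on the starting pH. This organism grows well from pH 9.0, and you can expect about four times as many survivors as from near-neutral broth, probably because the base offsets acidic waste. That would mean roughly 25 tubes.

Before booking anything, adjust autoclaved, cooled broth to pH 7.5, 8.5 and 9.0 with 1 M NaOH and filter-sterilize it. Add hemin to 10 µg/ml and NAD to 2 µg/ml at the last moment, since alkali degrades NAD. Leave out any ornithine supplement, which can make cultures lethally alkaline. Inoculate equally, plate at 18 hours, and run the comparison on three different days.

Take the condition with the best count and calculate tubes = 3 × 10¹¹ ÷ (5 × CFU/ml), adding some spares. Use your own counts, because the fourfold gain is known for only one strain background. Rehearse the class exercise with those cells too.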